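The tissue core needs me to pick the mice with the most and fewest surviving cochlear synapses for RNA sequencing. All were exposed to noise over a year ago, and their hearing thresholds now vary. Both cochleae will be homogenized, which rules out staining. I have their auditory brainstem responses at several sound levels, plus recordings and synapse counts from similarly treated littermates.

Misranked mice would dilute the expression contrast, so I will select on wave 1 amplitude at 60 dB SPL. Habit says 80 protects against outer hair cell differences, but with longstanding, widespread loss it predicts counts less accurately, as do growth slopes. After confirming measurable peaks in the least sensitive ears, I will regress littermate counts on frequency-matched amplitudes, apply that line to the candidates, and take the extremes. The best level is not firmly established, so I will compare 60 with 80 on withheld littermates before committing any tissue.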